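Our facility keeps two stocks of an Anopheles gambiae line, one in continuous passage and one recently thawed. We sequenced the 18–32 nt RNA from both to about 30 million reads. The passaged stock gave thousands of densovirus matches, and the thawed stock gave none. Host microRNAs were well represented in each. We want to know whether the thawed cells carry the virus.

Consider how a viral read comes to exist. The virus makes RNA, the cell turns some into stable short fragments, and the library samples them. Roughly, expected viral reads = N × V × P, where N is depth, V is viral RNA abundance, and P describes its conversion into recoverable small RNAs.

A zero count points to V being zero only if P is known to be appreciable. Host microRNAs do not measure P for this virus. Nor can you borrow P from the passaged cells, because infected stocks of one line can range from abundant viral small RNAs to essentially none. If P is zero, raising N achieves nothing. How often that happens is unknown, as observations are few.

You therefore need a measurement independent of P. Run RT-PCR on random-primed cDNA from the thawed stock's DNase-treated total RNA, targeting two viral regions and a ribosomal protein gene. Include positive, water and no-reverse-transcriptase controls, and test extracted DNA too. Until then, its status is undetermined. A confirmed positive stands despite the empty library.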